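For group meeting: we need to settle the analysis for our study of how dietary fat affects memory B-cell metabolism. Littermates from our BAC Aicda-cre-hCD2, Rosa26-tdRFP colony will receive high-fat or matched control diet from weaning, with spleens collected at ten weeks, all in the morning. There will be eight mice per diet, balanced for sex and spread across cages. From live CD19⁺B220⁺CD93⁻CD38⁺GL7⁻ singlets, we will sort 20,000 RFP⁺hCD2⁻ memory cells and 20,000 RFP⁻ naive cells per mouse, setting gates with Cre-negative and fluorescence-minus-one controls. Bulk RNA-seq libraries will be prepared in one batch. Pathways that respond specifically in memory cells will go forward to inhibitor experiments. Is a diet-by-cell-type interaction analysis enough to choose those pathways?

An interaction term asks the right question, provided the two sorted populations are what we call them. Eight mice per diet should reveal large, coordinated pathway shifts if we pair samples within mouse and account for sex and cage. Morning collection and one library batch remove the obvious technical worries. Yield looks comfortable too: with roughly 40 million splenic B cells, even 0.5% memory gives us 200,000 before sorting losses.

But that small percentage should bother us. These mice are young and unimmunized, so true memory may be only around 1% of B cells. RFP records any past Cre activity, including brief Aicda expression during development or leak from the BAC. If just 1% of naive cells were marked that way, they would make up about half our memory gate, and at 5% they would dominate it. Results on such early marking differ between laboratories, and we don't know our colony's rate, but it needn't be high to matter.

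Would our gates remove them? A marked cell that matured without meeting antigen would be CD93⁻CD38⁺GL7⁻ and hCD2⁻, exactly like memory. Cre-negative and fluorescence-minus-one controls can't help, because its fluorescence is real. We would risk diluting a true response, and if diet changed the proportion of memory cells in that mixture, we could get a convincing metabolic interaction without any cell changing its metabolism.

So we shouldn't choose inhibitors from the sort as it stands. Before starting the diets, let's stain a few spare ten-week mice, comparing RFP frequency in CD93⁺ transitional cells with that in our mature gate and checking how many mature RFP⁺ cells are IgD-high and lack CD80, PD-L2 and CD73. Unless early marking proves negligible, we'll also require class switching or one of those memory markers in the sort, accepting that we lose some naive-like memory. The interaction analysis is then a reasonable basis for picking pathways.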